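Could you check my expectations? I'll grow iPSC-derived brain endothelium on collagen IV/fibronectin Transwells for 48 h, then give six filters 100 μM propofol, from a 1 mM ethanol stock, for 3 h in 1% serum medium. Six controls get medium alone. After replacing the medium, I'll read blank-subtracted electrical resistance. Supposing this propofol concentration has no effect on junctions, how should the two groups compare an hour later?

My first thought is the vehicle, since clinical propofol comes in a lipid emulsion that might affect membranes. Your stock is in ethanol, though, so there is no emulsion to worry about.

Then I work out the dilution. Going from 1 mM to 100 μM is only tenfold, so the treated medium will contain 10% ethanol, roughly 1.7 M, while the controls get none. Ordinary dosing from a solvent stock relies on the solvent ending up near 0.1%. At a hundred times that level for three hours, I'd expect membrane disruption, junction breakdown and considerable cell death. High resistance needs an almost unbroken sheet, so even small gaps matter. Replacing the medium removes most of the ethanol, but an hour won't repair that damage.

I therefore expect the treated filters to read far below the controls, possibly close to blank, even if propofol itself does nothing. Make a 100 mM stock, dilute it 1:1,000 and give the controls the same 0.1% ethanol. With that change, an inactive dose should leave the two groups about equal.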